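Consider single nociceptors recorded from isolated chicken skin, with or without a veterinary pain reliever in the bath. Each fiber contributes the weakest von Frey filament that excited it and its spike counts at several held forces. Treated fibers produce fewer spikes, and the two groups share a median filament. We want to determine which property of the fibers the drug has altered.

Approximate firing above threshold as R = g(F − T), where F is force, T is threshold and g is gain. Either raising T or lowering g reduces R.

Adjacent filaments of forces a and b report b whenever a < T ≤ b. Since b/a is often around two, T can nearly double undetected. Equal medians therefore cannot isolate g.

To remove the rounding, let a feedback-controlled probe deliver F = kt at the most sensitive spot, starting with k = 10 mN/s for 10 seconds. Firing begins at time T/k and reaches the electrode after conduction delay d. First-spike latency L thus gives

**T ≈ k(L − d).**

Use the measured force at that moment, with identical rate and tip across groups. Silence means T exceeds the maximum. Threshold counts as preserved only when the confidence interval for the group difference excludes a meaningful shift.

Finally, plot firing from separate held forces against F − T. Convergence implicates T, and differing slopes implicate g.

Experimental support for this sensitivity advantage is indirect, so check both methods on the same fibers.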